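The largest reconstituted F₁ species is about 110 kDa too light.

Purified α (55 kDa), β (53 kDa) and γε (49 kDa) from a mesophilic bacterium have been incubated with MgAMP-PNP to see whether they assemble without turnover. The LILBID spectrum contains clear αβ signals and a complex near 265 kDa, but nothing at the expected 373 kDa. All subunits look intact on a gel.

Suspect the analogue before concluding that assembly requires hydrolysis. The mass fits α₂β₂γε. Entry of the last αβ pair appears easily disturbed, so AMP-PNP may give this endpoint where ADP and ATPγS give complete rings.

1. Repeat with all three, alongside ATP and a sample without nucleotide. Use 3:3:1 α:β:γε, 2 mM nucleotide and 2 mM MgCl₂ for one hour at 4 °C.

2. Mark 157, 265 and 373 kDa at charges one to five, plus their ε-free forms.

3. Desorb gently from ammonium acetate supplemented with nucleotide and magnesium, holding settings constant.

4. If ATP also fails to give 373 kDa, troubleshoot the proteins and instrument. If only AMP-PNP and the blank fail, switch to ADP or ATPγS.

5. Confirm on a sizing column and by adding δ, which apparently binds only full rings. Spectra cannot distinguish an unfinished ring from a fragile one.

6. Test activity against cell-made enzyme, because correct mass does not guarantee function.

Not every laboratory sees this pattern, so confirm the diagnosis with these controls.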